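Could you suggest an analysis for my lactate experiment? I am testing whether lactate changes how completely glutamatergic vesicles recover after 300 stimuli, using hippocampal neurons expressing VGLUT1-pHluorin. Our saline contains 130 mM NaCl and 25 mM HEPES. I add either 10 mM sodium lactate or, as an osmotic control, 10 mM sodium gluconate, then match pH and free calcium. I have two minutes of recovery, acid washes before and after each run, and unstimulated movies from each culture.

A recycling vesicle takes in a sample of the bath, including its chloride and buffer. If most chloride has been replaced, that buffer can determine the final pH, and gluconate saline may leave a plateau that disappears with less HEPES. Your gluconate is added on top of 130 mM NaCl, however. Both groups of vesicles capture normal chloride, so the ordinary comparison at matched HEPES is appropriate.

1. Subtract background and use the unstimulated movies to correct for bleaching.
2. Scale each response so that baseline is zero and the end of the train is one.
3. Fit the recovery with an exponential plus a free offset. That offset measures how much signal fails to recover.
4. Compare the acid washes before and after the run. An increase in quenchable fluorescence indicates reporter left on the surface, while an increase in protected fluorescence indicates internal reporter that has not fully reacidified.
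5. Compare lactate with its control within each culture, treating cultures as replicates.

Report the difference in offset with its confidence interval. Your existing recordings are sufficient for this analysis.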